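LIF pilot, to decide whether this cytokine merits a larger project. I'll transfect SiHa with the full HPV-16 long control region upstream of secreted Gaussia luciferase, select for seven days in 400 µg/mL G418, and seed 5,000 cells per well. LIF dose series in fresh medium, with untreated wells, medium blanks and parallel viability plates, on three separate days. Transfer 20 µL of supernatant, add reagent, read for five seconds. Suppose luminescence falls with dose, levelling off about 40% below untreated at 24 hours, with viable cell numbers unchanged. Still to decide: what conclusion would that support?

Your treated and untreated wells come from the same selected population, so plasmid copy number, integration sites and any lingering G418 stress should cancel. Fresh medium resets the accumulated luciferase in both, and the viability plates rule out fewer cells as the explanation.

What would not cancel is an effect of LIF on the reporter itself. Gaussia has to be translated, secreted and assayed in the treatment medium, so something other than transcription could lower the signal. To explain your result, though, LIF would have to cut protein output or secretion per cell by about 40% over the day while leaving growth untouched. That is an unlikely response to a cytokine acting mainly through JAK–STAT3. Direct interference by the small amount of added protein is also unlikely against a background of complete medium, whereas a plateau fits a saturable receptor response. Gaussia's light decays quickly, but this cancels provided the interval between adding reagent and reading is consistent.

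The other question is whether the reporter represents the integrated viral genes, which sit in their own chromatin. The size of their response could differ. However, you are using the full control region in cells whose own E6/E7 expression depends on that region and the same transcription factors, so a change in the same direction is the reasonable expectation. This limits how precisely you can extrapolate without undermining the pilot.

The result would support the conclusion that LIF partially and dose-dependently represses HPV-16 long control region activity in SiHa, without loss of viable cells at 24 hours, and that is enough to justify the larger project. The 40% describes reporter output accumulated over the day, so it is not yet a figure for viral gene expression. I would start the follow-up with endogenous E6/E7 RT-qPCR and a phospho-STAT3 time course.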